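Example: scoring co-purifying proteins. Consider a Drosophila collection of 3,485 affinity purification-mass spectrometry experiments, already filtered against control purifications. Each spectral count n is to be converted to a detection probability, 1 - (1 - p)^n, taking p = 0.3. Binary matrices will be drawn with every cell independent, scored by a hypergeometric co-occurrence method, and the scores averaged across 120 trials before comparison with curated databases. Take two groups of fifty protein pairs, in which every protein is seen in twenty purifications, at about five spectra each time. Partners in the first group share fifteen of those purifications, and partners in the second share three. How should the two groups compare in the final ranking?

Five spectra give a detection probability of 1 − 0.7^5, or about 0.83. Each protein therefore appears in roughly 17 purifications per draw, and a shared purification retains both partners with probability 0.83², or about 0.69.

Pairs in the first group keep about 10.4 shared purifications on average, and those in the second keep about 2.1. Unrelated proteins of this frequency would share only about 17 × 17/3,485, or 0.08. Both groups exceed chance, but by very different margins: typical draws give hypergeometric tail probabilities of very roughly 10^−20 and 10^−3. All the proteins are equally frequent, so overlap determines the comparison.

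Are 120 draws enough to keep chance from reordering the groups? In one draw, the overlap has a binomial standard deviation of about 1.8 in the first group and 0.8 in the second. Averaging divides these by √120, or about 11, leaving standard errors of roughly 0.16 and 0.07. The gap of 8.3 is more than forty times their combined uncertainty, and the scores, which rise steadily with overlap, will be clearly separated too. A different seed would shuffle nearly tied pairs within each group but would not mix the groups.

All fifty pairs sharing fifteen purifications should rank well above all fifty sharing three.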